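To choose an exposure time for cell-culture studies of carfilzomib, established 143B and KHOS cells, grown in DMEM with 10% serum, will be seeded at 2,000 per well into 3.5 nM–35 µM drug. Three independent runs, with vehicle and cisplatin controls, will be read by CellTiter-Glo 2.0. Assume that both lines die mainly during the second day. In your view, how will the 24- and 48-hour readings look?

Carfilzomib inhibits the proteasome irreversibly within hours, but CellTiter-Glo measures ATP, which damaged cells largely retain until they die. With death falling mainly on the second day, the 24-hour readings will understate the eventual effect. Expect a shallow curve with substantial signal even at high doses. Some drop relative to vehicle is likely because treated cells stop dividing, but the IC50 may be high or poorly defined.

By 48 hours, signal at effective doses should have fallen towards background while the vehicle wells have kept growing. Both lines should give a deeper, clearer dose response and a lower apparent IC50, although the exact values must come from the experiment.

Long-established lines may respond differently from cells taken directly from tumours. That has no bearing on this choice, because the aim is to set an exposure time for these same cultured lines, and both time points use the same cells.

Of the two, choose 48 hours for viability measurements, normalising each plate to its own vehicle wells.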